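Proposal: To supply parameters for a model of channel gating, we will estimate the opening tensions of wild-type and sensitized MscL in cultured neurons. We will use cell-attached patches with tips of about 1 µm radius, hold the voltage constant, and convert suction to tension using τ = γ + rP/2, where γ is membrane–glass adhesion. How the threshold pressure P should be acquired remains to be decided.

Review: The conversion assigns the whole applied load to one component of a composite. Whenever a second component shares the burden, such a calculation overstates the stress on the first, and the error shifts if that second component gradually yields.

Here the formula describes the membrane, while the cytoskeleton probably carries some load during early suction. The mutant could be assigned far too high an opening tension, leaving the model with two almost interchangeable channels.

P should therefore come from full responses. The partial bursts common in early cycles barely separate MscL variants, whereas the large, low-noise, sharply closing currents that develop with repetition can expose the mutation's effect. Begin with about ten ramps to 150 mmHg per patch, with recovery between them. Classify waveforms blind to variant and pressure, and average only full thresholds within each cell. With γ at 1.6–3.7 mN/m, a threshold of 70 mmHg would correspond to roughly 6–8 mN/m. Because the evidence across mutants is thin, also record excised patches, whose thresholds should agree with the full responses before these enter the model.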